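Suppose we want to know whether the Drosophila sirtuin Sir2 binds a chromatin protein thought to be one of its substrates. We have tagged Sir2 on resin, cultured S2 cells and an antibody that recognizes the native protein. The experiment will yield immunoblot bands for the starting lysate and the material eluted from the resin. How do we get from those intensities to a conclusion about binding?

Begin with what makes an eluate band. Let T be the signal for all the prey offered, f the fraction captured by the bait, and B the background sticking to resin and tag. Within the blot's linear range, the eluate signal is approximately E = fT + B, so f = (E − B)/T.

The input supplies T, and tag-only resin supplies B. However, f depends on the state of the prey at harvest as well as on the bait. An ordinary input blot does not reveal modifications such as acylation, so a large T with a small E need not mean that the proteins cannot bind.

Culture history does matter for SIRT7 and mouse MC3T3-E1 cells. That bait captures little endogenous Osterix from untreated cells and captures it after they have been grown with nicotinamide, which inhibits sirtuins. The same gain is not established for Sir2 in fly cells, so here f should be measured under both conditions.

1. Split a small S2 culture between nicotinamide and vehicle, keeping the scale modest because the treatment alters cell function. Take 10 mM for 24 hours, which raises Osterix acylation in primary osteoblasts, as a first setting to adapt. Dose living cells, as inhibition after lysis cannot reverse earlier removal of acyl groups.

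2. Lyse both halves and retain an input from each.

3. Offer 500 µg of each lysate to 30 µg of immobilized Sir2, with parallel tag-only tubes. Leave them overnight at 4°C, free of added NAD⁺, and wash five times.

4. Blot everything together, scale each signal for the portion loaded, and calculate f using each lysate's own T. This matters because treatment could change how much soluble prey is offered.

If f is greater after treatment, untreated lysate underestimates binding, although substrate status needs separate evidence. Obtain both values in the first experiment, and reject no partner on the vehicle value alone.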